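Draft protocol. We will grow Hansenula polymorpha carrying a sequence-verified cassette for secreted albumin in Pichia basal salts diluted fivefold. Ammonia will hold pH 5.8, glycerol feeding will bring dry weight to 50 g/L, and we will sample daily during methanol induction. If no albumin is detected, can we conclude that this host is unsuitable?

Comments. A cloning error would be most readers' guess, but the cassette is verified.

My concern is that a lean recipe leaves one nutrient to a controller that never measures it. Any shortage then looks like a defective organism. In oxygen-limited fermentors, a low-acid Corynebacterium mutant seems impaired until given urea, possibly because it triggers less ammonia dosing. Your diluted acid likewise draws in less ammonia, so you could reject a useful host.

In Pichia, one-fifth salts need extra ammonium from the outset, because sudden proteolysis, conceivably from starvation, can eliminate the product between daily samples. For Hansenula this is only a suspicion, so test it.

1. Run paired vessels, giving one 5 g/L ammonium chloride before pH adjustment.
2. Measure ammonium and save supernatant every few hours.
3. Compare reducing gels. If the suspicion holds, albumin should persist better with the supplement.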